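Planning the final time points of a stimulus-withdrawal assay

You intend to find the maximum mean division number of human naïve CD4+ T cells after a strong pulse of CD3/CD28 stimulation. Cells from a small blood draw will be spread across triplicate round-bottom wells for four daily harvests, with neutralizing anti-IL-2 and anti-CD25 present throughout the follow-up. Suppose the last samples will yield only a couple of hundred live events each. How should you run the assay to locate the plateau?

Low late counts are an expected cost of blockade, under which cells die partly for lack of IL-2 signal. Correct this by including 31.6 U/mL IL-2 with both antibodies. Survival improves, and division is not detectably prolonged. Leaving IL-2 out to protect the division estimate sacrifices usable cells, while dropping the antibodies lets any effect of the cells' own IL-2 into the result.

Set up the culture as follows.

1. Label the cells with a division-tracking dye. Culture them for 42 hours with 100 U/mL IL-2 and equal numbers of cells and anti-CD3/CD28 beads.
2. Separate the cells from the beads and perform two washes.
3. Prepare blocking medium containing MQ1-17H12 at 5 µg/mL and basiliximab at 1 µg/mL. Split it, and bring one part to 31.6 U/mL recombinant human IL-2.
4. Seed matched wells in supplemented blocking medium, unsupplemented blocking medium and plain medium.
5. At each of the four daily harvests, add counting beads and determine the absolute number of live cells, n_i, in every generation i.
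6. Compute C_i = n_i/2^i. Plot ΣC_i to assess survival and Σ(i × C_i)/ΣC_i to assess mean division number.

Judge the correction against the unsupplemented blocking medium. It has worked when late cohort totals are higher and mean division numbers agree. Raw cell counts cannot establish this, because either extra division or better survival would raise them. If mean division number increases, the first thing to try is a lower IL-2 concentration.

Repeat that comparison before relying on the supplement with weaker stimulation, memory cells or different antibodies.

Where blockers alone already provide enough events for an obvious plateau, you may omit it. With only a couple of hundred events expected across several peaks, add the IL-2 at replating.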